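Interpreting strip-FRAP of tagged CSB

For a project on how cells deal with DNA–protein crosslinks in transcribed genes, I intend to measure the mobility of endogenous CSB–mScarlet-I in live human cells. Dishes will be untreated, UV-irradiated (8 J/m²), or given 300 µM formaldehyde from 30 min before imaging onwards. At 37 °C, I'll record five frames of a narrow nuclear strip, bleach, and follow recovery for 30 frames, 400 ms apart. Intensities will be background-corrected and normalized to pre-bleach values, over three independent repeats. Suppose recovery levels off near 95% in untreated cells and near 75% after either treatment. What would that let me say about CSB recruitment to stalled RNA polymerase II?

You could say that formaldehyde, like UV, immobilizes roughly an extra fifth of CSB over the 12 seconds you follow recovery. That supports recruitment to polymerase II stalled at DNA–protein crosslinks, although FRAP itself does not identify the binding partner.

CSB normally samples elongating polymerase briefly, so bleached molecules are quickly replaced and recovery is nearly complete. When polymerase stalls at a lesion, CSB stays bound longer and the plateau falls. UV provides your positive control for this behaviour.

Since formaldehyde is a fixative, it is natural to wonder whether it simply fastens CSB to chromatin. However, 300 µM is about 0.001%, roughly a thousandth of the concentration used to crosslink chromatin for immunoprecipitation. That produces scattered crosslinks, enough to obstruct polymerases travelling along long genes. Directly trapping a fifth of a mobile protein would require something approaching general fixation of the nucleus, which is implausible at this dose and exposure time. Recruitment is much the better explanation.

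The matching plateaus indicate similar bound fractions of CSB, without implying equal numbers of lesions, and “immobile” here means bound for longer than your recording. To extend the claim to transcription dependence, block transcription beforehand with an inhibitor such as THZ1, which should return both plateaus towards 95%. From the present experiment, report damage-induced CSB immobilization comparable to that after UV, consistent with engagement of stalled polymerase II.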